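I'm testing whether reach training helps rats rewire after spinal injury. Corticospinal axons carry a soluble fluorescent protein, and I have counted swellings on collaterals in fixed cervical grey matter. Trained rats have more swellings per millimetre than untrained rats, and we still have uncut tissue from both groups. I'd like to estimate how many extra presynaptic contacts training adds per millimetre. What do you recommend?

So far you have shown a difference in axon shape. A soluble protein brightens any enlargement, including one without a synapse, and gives no sign of contacts on slender stretches. Training could alter either error, so neither can be assumed to drop out of the comparison.

Calibrate trained and untrained rats separately. If your spare tissue is suitably fixed, score it by confocal exactly as before, then find the same collaterals by volume electron microscopy. Determine what proportion of marked swellings have synaptic specializations (p). Follow the axon between them to determine what proportion of all presynaptic sites your marks captured (s).

Multiply each group's swellings per millimetre by its own p / s, then subtract. Build the interval by resampling rats and including the uncertainty in both proportions.

Calibrations from brain pathways disagree with one another and may say little about injured cord, which is why you need this check. If it is out of reach, report varicosity density and show how the difference moves under declared assumptions, such as p from 0.5 to 1 and s from 0.7 to 1, varied independently between groups.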